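**Interpreting non-responses**

A negative result may mean only that the customary input lies below what this particular subject needs. A difference of degree then reads as all or nothing.

Hydrogenase gels illustrate this. These enzyme complexes are revealed by a stain that depends on hydrogen. With the few percent in an anaerobic chamber, even a major complex can go unseen, as though it had never assembled. Pure hydrogen brings it out, probably because some forms need more gas to become active.

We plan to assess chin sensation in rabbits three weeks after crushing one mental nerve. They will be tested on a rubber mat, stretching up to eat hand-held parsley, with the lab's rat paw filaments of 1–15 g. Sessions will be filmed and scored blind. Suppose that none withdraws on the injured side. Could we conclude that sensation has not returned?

No. The filaments may be our chamber gas, and the missing flinch our missing band. We could be calling a normal chin numb.

In rats trained to rear and eat from the fingers, chin thresholds average about 16–32 g, so testing has to reach 40 g rather than 15 g. Rabbits may need a different range. Unlike hydrogen, force can't just be turned to maximum, because a stiff filament may push the head aside and imitate withdrawal.

1. Train the animals to eat continuously before surgery.
2. With approval, add 26, 33 and 40 g, counting only flinches or fast withdrawals.
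3. Take three baselines per side. If intact chins don't respond within range, silence after injury is uninformative.
4. Compare each side with its baseline and with shams. In rats, the uninjured side's threshold can rise after surgery, producing a side difference that looks like hypersensitivity.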